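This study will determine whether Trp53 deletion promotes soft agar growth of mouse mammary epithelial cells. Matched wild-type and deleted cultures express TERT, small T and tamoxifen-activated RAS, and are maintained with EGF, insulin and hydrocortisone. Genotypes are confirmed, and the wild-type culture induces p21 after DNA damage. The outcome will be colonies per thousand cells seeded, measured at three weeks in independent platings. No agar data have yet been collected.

We will compare genotypes under two feeding schedules, because constant supplementation could let wild-type cells form colonies and conceal an effect of deletion. One arm will receive complete medium throughout. In the other, washed cells will spend three days with inducer but without EGF, insulin or hydrocortisone in either agar layer or the overlay. Complete medium with inducer will then be supplied every two to three days. Volumes will match, and both arms will include uninduced wells.

Support for this delay comes from a single human cell system, so a pilot will check whether it transfers to mouse cells. High wild-type counts will prompt a search for serum or pituitary extract and a longer delay. Failure of both genotypes will prompt viability testing and a shorter delay. Adherent cultures will be checked for RAS activation and survival during deprivation.

We will then fix the schedule and estimate the genotype difference, with its confidence interval, from fresh platings. An effect confined to the delayed arm will be reported as p53 dependence after transient deprivation, potentially including stress tolerance.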